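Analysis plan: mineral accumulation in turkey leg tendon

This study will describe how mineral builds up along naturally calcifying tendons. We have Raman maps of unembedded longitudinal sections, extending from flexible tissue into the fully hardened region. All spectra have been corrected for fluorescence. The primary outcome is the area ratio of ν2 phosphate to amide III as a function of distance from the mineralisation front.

Phosphate area will be obtained by curve fitting, because the organic matrix adds a shoulder at roughly 380–410 cm⁻¹. Integrating across it would exaggerate mineral most at the front, where there is least, while using it as a baseline point would subtract phosphate.

We will analyse 375–500 cm⁻¹, subtracting a line between 370–378 and 495–505 cm⁻¹ where background persists. The mean spectrum will be modelled with five non-negative Gaussians: one organic, centred within 388–397 cm⁻¹, and four phosphate, initialised at 420, 430, 450 and 460 cm⁻¹. Width limits will keep the latter out of the shoulder. Pixel fits will retain approximately these centres and widths.

Only the four phosphate areas (1.0645 × height × full width at half maximum) will be summed for the outcome.

Acceptance will require structureless residuals over the shoulder and totals insensitive to initial values. If fitting is unstable, we will integrate 410–460 cm⁻¹ above the same baseline and declare the remaining organic bias. Since the model rests on little evidence, all from bone, EDTA-demineralised tendon will serve to check the shoulder.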